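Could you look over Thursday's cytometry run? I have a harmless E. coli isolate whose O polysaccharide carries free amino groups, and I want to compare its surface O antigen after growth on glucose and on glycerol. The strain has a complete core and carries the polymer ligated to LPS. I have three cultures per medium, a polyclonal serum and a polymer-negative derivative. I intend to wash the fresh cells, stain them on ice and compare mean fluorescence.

A quick live stain would understate the polymer if it were held only as loose capsule, as in a deep-rough mutant, where handling probably strips it away. An amino-bearing capsule of that kind calls for dilute formalin before any washing. Your polymer is ligated to LPS, however, so it stays on through washes and should stain well live.

Go ahead on Thursday as planned. Titrate the serum against your negative derivative, keep the instrument settings constant, and subtract each culture's secondary-only mean. Compare the corrected values between media as surface O antigen.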